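In pooled E. coli drug-diffusion screens on minimal agar, sulfonamide-resistant colonies are slow to appear inside the inhibition zone. Practical experience is to give these plates a week, although 48 hours serves for many other antibiotics. Scoring at the usual time can therefore miss resistant mutants, and an empty sulfonamide zone at 48 hours is inconclusive.

**When should I score sulfonamide plates?**

Incubate them for seven days at 37 °C, protected from drying. This costs five extra days and recovers resistant mutants, including deletions. The recommendation does not rest on a direct comparison with earlier scoring, so the gain and the minimum wait are uncertain.

Incubate parent-only plates for the same time to reveal background growth. Give retests in the same assay the full week too.

**Why are the colonies late?**

Possibly the mutants remain partly inhibited and grow slowly throughout. They could instead stall until inhibition weakens, as the drug spreads or the lawn releases protective metabolites. Waiting helps either way, but keep lawn density and plate layout consistent in case they affect timing. In practice, these colonies grow at normal speed without drug, so drug-free growth will not warn you of the delay.

**Where does this apply?**

The experience covers sulfacetamide and sulfamethoxazole with laboratory E. coli on supplemented M63 agar at 37 °C. Other sulfonamides, media, species or assay formats may also need extra time.

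**How do I check a different setup?**

For an unfamiliar drug or setup, photograph triplicate library and parent-only plates daily from day two to day seven, counting colonies inside the 48-hour zone edge. If library plates gain late colonies well beyond controls, score when that excess levels off and validate late hits. This detects a delay without identifying its cause. If library colonies appear early with no later excess, keep 48 hours. If both sets of zones stay empty or become overgrown, timing remains unresolved, so do not rule out slow mutants.

**When is the usual timing right?**

Under the M63 conditions above, experience with many other antibiotics, including common beta-lactams, quinolones and aminoglycosides, is that colonies either appear within 48 hours or remain absent after a week. Even trimethoprim, which also inhibits folate synthesis, can be scored at 48 hours. Keep that endpoint for such drugs, but wait seven days before recording an empty sulfonamide zone as "no resistance detected."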